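Losing an effect with a catalytic mutant does not prove proteolysis

An intramembrane aspartyl protease can raise the level of a binding partner without its normal cleavage activity, yet need both catalytic aspartates to do so. This happens when SPPL2c is coexpressed with the small membrane protein Frey (C11orf94). The wild-type protease raises the partner's level, and mutants of either aspartate fail to. But a mutant of the conserved PAL motif, which also fails to cleave a known substrate, still raises it.

The usual comparison of wild type with a "catalytically dead" aspartate mutant therefore credits the effect to proteolysis, and sends you looking for a cleavage event that is not required. Mutating the other aspartate only repeats the error. Be alert whenever aspartate mutants are your only evidence that an effect needs cleavage, especially if the target binds the protease and becomes more abundant.

The aspartate mutations do two things: they abolish cleavage, and they weaken binding to the partner. A likely explanation for the lost effect is that the aspartates normally hold the partner in the catalytic center, sheltering it from degradation. Alternatively, the mutations could change the protease's shape and weaken binding elsewhere.

The remedy is the same either way. Alongside the aspartate mutants, include an inactive mutant that keeps both aspartates, such as one altered in the PAL motif of transmembrane segment nine.

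In a replicated transfection, blot your target and a known substrate with empty vector, wild type, an aspartate mutant and the PAL mutant, at similar protease levels. If either mutant loses cleavage but keeps the effect, do not attribute the effect to proteolysis. If both lose the effect, confirm that they still bind the target before favoring proteolysis.

Co-immunoprecipitation is a workable way to compare binding. Suitable controls are an active mutant altered near an aspartate and a related protease from the same compartment.

The disagreement between the two kinds of mutant is established for this one pair under overexpression, and the proteins also bind each other at natural levels in tissue. Whether the disagreement extends to other partners, or to relatives such as signal peptide peptidase and the presenilins, is uncertain, so do not assume that aspartate mutants are enough there. Run the same comparison, trying a PAL mutant first and confirming that it is inactive in your protease.

If you have only aspartate mutants, report that the effect requires those residues. Before claiming that it requires cleavage, test an inactive mutant that keeps them.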